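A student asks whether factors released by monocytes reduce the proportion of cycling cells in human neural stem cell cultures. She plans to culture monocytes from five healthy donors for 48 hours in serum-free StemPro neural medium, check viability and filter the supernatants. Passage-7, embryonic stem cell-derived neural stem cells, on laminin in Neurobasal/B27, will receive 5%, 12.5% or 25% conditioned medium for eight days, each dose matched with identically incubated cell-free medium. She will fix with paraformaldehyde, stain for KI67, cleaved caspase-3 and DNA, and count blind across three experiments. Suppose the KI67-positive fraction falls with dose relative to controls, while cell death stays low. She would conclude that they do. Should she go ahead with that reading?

KI67 marks cells that are in the cell cycle, so the positive fraction falls when cells become quiescent, differentiate or senesce, or when cycling cells are selectively lost. The question is whether anything other than monocyte products could produce that fall in step with dose.

The most obvious candidate is the medium itself. Adding more StemPro to Neurobasal/B27 changes the supplements and any mitogens present, and these can decay over 48 hours at 37 °C. However, each dose has its own identically incubated cell-free control, so these effects should appear in both arms. Serum-free collection also avoids serum-driven differentiation.

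Monocytes could instead have removed something, which cell-free medium would not mimic. Yet at least three quarters of the final medium is fresh, so even complete exhaustion of a shared nutrient would lower it by only roughly a quarter at the top dose, and much less at the others. Monocytes barely divide and are unlikely to be a major sink for EGF or FGF2. Acidification is similarly limited by dilution and buffering. Filtration prevents carried-over monocytes from adding KI67-negative nuclei to the count, while the viability check guards against testing the contents of dead cells.

Selective death deserves thought because cleaved caspase-3 at day eight could miss cells that detached earlier. Still, low death during continued exposure argues against toxicity as the main cause, and severe earlier loss would probably show as sparse nuclei in the DNA stain. Crowding in faster-growing controls would tend to lower their KI67 fraction, shrinking the difference. Differentiation would be one route to the claimed effect, so it does not compete with her reading.

She should go ahead as planned. The risk of a misleading result appears low, and she can be reasonably confident that monocyte-released factors reduce the proportion of cycling cells under these conditions.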